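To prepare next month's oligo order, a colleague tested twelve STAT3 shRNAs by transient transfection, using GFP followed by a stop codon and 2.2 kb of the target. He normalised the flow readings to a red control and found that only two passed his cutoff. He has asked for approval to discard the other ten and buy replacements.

Retest all twelve on separate reporters carrying roughly 400–650 bp of STAT3 right after GFP's stop codon, before ordering anything. Pair each hairpin with the fragment it targets, and normalise to red and to that fragment's empty-vector control.

His 2.2 kb insert may have hidden useful hairpins, because long inserts can shrink apparent knockdown and tend to disadvantage sites far downstream. Those readings alone cannot justify rejection. How much this affects STAT3 is uncertain, so he should check promising candidates against endogenous mRNA and buy replacements only if too few work.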